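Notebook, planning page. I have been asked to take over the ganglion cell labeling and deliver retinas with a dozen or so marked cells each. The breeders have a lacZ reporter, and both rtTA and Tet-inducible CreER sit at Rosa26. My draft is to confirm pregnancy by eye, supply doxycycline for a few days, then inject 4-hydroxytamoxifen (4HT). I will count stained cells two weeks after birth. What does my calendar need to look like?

My draft starts too late. These animals give few or no marked ganglion cells if doxycycline begins after roughly embryonic day 5 (E5), well before I could see a pregnancy. Extra 4HT would not rescue them. I need morning plug checks, with the drug ready beforehand.

I will aim for doxycycline from E2–E4 and one intraperitoneal 4HT injection to the mother at E10–E12. That is a workable route to 1–50 cells per retina, although the window is approximate, the count follows the dose, and some regimens fail altogether. My options to test are 0.5–2 mg/mL in the bottle, 1.75 mg/g in the food, or both.

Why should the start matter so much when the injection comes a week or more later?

The reason has not been established. The Tet system might be epigenetically shut down unless it is used early. Alternatively, a late start might just leave too little exposure for CreER to accumulate. The loss of labeling happens either way, so my calendar is the same.

Before using the main cohort, I will try starts at E0, E3 and E8, all with one doxycycline concentration and the same 4HT dose at E11. Each gets companion litters without 4HT. Those matter because continuous doxycycline from conception produces some recombination by itself.

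I will count stained cells and disregard faint axon bundles, which some reporters show without recombination. I will not treat a cluster as necessarily one event.

If the companions contain cells, I cannot attribute that schedule's labeling to the injection day. I would try lowering doxycycline or moving to E4, and see whether enough labeling survives. If the injected E0 litters are empty too, I will go through doses, delivery, driver and reporter. A different reporter would mean recalibrating.

I will commit to the regimen that gives usable counts with empty companions, and collect about three retinas for every two I need.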